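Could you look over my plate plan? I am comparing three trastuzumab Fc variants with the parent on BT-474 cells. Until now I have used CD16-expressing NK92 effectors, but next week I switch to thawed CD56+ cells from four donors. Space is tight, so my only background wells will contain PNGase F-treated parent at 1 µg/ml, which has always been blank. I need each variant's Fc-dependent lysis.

Your control earned its reputation on NK92 cells, and donor cells are far more sensitive. With them, deglycosylated trastuzumab can act like a roughly 200-fold weaker antibody, reaching about 40% of parental lysis at your chosen dose. Subtracting it would understate every variant.

Make room for effectors plus targets without antibody, and subtract that instead. For each donor, dilute the treated antibody alongside the others, tenfold from 1,000 to 0.0001 ng/ml. Your targets may give different numbers, so call it blank only at doses where it matches those antibody-free wells.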